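Attaching a reporter can change what a molecule touches and how it works. Sensors made from hinged binding proteins illustrate this. Fluorescent proteins inserted into the most mobile loops can yield fewer working sensors than those placed at the ends, probably because they impede folding or closure. Performance reflects the whole assembly.

**Exercise**

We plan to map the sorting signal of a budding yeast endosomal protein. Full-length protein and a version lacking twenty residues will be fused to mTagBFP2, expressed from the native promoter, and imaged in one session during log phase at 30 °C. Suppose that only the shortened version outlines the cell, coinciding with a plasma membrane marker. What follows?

**Solution**

The deletion is being judged only in combination with a label, and either alteration could affect the molecule's interactions. Like the hinged protein, our endosomal protein is never seen alone, so we could assign a sorting function to irrelevant residues.

Many mTagBFP2 fusions in this yeast show spurious surface signal that comes and goes between experiments. Its cause is unknown, and colocalization cannot authenticate it. Nothing about sorting follows yet.

Moving the tag, as a sensor builder might, keeps the suspect fluorophore. Remake both constructs with GFP, preserving promoter, linker, terminus and copy number. Score rings in all four strains on at least three days, and implicate the residues only if their deletion reproducibly redirects the GFP fusion too.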